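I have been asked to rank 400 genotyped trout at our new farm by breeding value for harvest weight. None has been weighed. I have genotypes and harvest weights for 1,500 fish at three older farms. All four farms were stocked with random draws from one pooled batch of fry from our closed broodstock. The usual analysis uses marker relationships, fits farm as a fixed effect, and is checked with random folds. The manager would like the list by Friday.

An entire group without records makes me pause over that fixed effect. When candidates belong to a genetically distinct population missing from training, fixed population terms can throw away useful genetic contrasts, and fixed principal components can extrapolate badly. Random folds would miss the damage. I would then start with only an intercept and, because the evidence varies between laboratories, check alternatives by withholding whole populations.

But these farms all drew their fish at random from the same batch. The new farm holds the same population as the others, and its fish have siblings throughout the training data. Differences among farm means will reflect feed, water and husbandry, with almost no genetic contribution. The farm term is an ordinary environmental adjustment, and I need it.

I will therefore run the usual model, weight = mean + farm + u + e, with the covariance of u proportional to the genomic relationship matrix for all 1,900 fish. I will check it with random folds, scoring within farms, and send the manager the 400 fish sorted by predicted u.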